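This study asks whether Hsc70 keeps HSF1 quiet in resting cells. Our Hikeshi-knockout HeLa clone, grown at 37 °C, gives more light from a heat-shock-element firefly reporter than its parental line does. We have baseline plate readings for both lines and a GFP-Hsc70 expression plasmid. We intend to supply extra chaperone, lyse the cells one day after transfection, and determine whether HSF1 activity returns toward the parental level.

The primary comparison will be GFP-Hsc70 bearing a classical nuclear localization signal (NLS) against GFP alone, at three doses with total DNA held constant. The NLS recruits importin-α/β, bypassing the missing carrier.

We expect NLS-Hsc70 to lower luminescence and our existing construct to raise it. Without Hikeshi, surplus Hsc70 stays largely apart from nuclear HSF1 but shares the cytoplasm with firefly luciferase, an unstable client. Light scales with synthesis rate times active enzyme lifetime, so protecting the enzyme could brighten the wells. That explanation is unproven, and we will measure it.

Untargeted and export-tagged Hsc70 will serve as imaged compartment controls, and Hikeshi re-expression as an independent rescue. At each dose, reporter light will be divided by light from the same firefly variant expressed constitutively in parallel wells. Constitutive wells will also give enzyme retention, calculated as light after two hours in 25 μg/ml cycloheximide divided by untreated light.

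We will conclude repression only if HSPA1A, DNAJB1 and HSPH1 transcripts, verified as HSF1-dependent by knockdown, fall along with the light.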